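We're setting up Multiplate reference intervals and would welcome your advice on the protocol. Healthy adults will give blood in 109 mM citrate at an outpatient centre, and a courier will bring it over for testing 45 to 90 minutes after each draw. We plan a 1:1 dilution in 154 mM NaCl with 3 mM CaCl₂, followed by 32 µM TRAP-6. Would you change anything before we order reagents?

Your protocol is right for these samples. The diluent choice changes when citrated blood has to be run with TRAP about five minutes after collection. At that age, calcium gives about 20 units less aggregation than plain saline, so a laboratory unable to wait or use hirudin would choose saline and build a separate range for it.

Your courier schedule puts every sample at 45 to 90 minutes, comfortably inside the usual window of 30 to 120. There, calcium gives about 20 units more than saline, as you would expect from replacing what citrate has bound. You need no extra resting period or comparison of diluents.

Log the collection and test times, dilute 1:1 as planned, and add TRAP-6 to 32 µM. State the tube, diluent and testing window alongside the finished interval. Do not borrow limits from a hirudin method, because the values are not interchangeable and yours will run roughly 10% lower.

Order the calcium-containing diluent and build your intervals with the protocol as written.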